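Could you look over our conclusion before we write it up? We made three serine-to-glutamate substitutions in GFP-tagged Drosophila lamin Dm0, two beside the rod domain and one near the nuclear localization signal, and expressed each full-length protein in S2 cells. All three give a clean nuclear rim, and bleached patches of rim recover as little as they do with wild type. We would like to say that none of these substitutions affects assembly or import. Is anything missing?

Yes, you need the same comparison without the membrane anchor. Dm0 is farnesylated at its C-terminal CaaX motif, and that lipid can hold a poorly polymerizing lamin at the envelope and make it look immobile. Your images and your bleaching could both be normal for this one reason, so they do not confirm each other.

1. Change the CaaX cysteine to serine in the wild type and all three mutants, giving eight constructs with the originals. This step matters most. Add free GFP as a mobility reference.
2. Express them in S2 cells at similar levels, and judge each mutant against the wild type with the same C terminus. Losing the anchor weakens rim targeting by itself.
3. Score about 200 cells per construct at 24 and 48 hours, because nuclear accumulation is gradual. Call a cell nuclear or cytoplasmic if at least 75% of its signal lies there, and otherwise mixed.
4. Bleach the rim, nucleoplasm and cytoplasm separately, and compare like with like. The mobile fraction is (plateau − postbleach)/(prebleach − postbleach). A circular spot of radius w with recovery half-time t gives a diffusion coefficient of roughly w²/(4t).
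5. Incubate each purified protein at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare the soluble fraction with wild type and a known nonpolymerizing mutant. A pellet may contain either filaments or aggregates.

A defect seen only without farnesylation suggests that the anchor was compensating for it. Cytoplasmic signal could mean poor import or poor retention, and endogenous lamin may cover a defect in either set. The evidence for masking is narrow, and your mutants may prove normal. Until you have checked, write that no difference was detected in the farnesylated protein and that anchoring could conceal one.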